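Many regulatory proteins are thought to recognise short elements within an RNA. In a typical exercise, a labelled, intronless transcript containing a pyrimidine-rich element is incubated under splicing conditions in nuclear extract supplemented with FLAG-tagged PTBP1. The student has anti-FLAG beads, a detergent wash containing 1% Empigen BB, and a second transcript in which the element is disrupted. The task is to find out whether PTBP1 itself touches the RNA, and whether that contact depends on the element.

The conventional approach is UV crosslinking followed by stringent immunoprecipitation. Its weakness is low efficiency, since only a small fraction of contacts become covalent, but it is the correct choice here.

Crosslinking is dispensable when the object is to detect a deposited exon junction complex. Splicing leaves eIF4A3 locked around RNA by MAGOH–Y14, and that assembly survives Empigen unaided, so even the indirectly bound Y14 recovers mRNA. An intronless transcript does not receive this complex in the extract, and PTBP1 is not one of its core subunits.

Proceed normally. Irradiate the reactions on ice at 254 nm, keeping unirradiated and tag-only controls. Digest with RNase, immunoprecipitate and wash stringently. Separate the proteins by SDS–PAGE and image the radioactivity, then check by immunoblotting that similar amounts of bait were recovered.

A UV-dependent labelled band at the size of tagged PTBP1 indicates direct contact. If it weakens with the disrupted transcript, after allowing for input and labelling differences, the element contributes to binding.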